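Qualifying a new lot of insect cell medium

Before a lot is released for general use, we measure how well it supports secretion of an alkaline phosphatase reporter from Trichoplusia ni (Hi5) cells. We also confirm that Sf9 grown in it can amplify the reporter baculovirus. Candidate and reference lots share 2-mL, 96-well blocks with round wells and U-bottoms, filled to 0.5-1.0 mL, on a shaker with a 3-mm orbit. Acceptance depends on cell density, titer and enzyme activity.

1. Run both the Hi5 and Sf9 blocks at 1,200 rpm from seeding to harvest. At the gentler-looking 800-1,000 rpm, Hi5 collect on the bottom and grow badly, which could condemn a sound lot.
2. Make no exception for amplification, even if uninfected Sf9 thrive with less shaking. Infection enlarges them, and a quarter more diameter means about 60% faster sinking.
3. Incubate under breathable film at 27 °C and roughly 70% humidity for no more than about four days. Water loss would alter the very medium being judged.
4. Reserve wells of Hi5 and swollen, infected Sf9 at the working volumes. The moment shaking stops, inspect the bottoms and take upper-liquid counts before and after mixing. Sediment or a rise in count means that agitation needs attention before any lot is scored.
5. In that event, compare 1,000, 1,200 and 1,400 rpm, and accept a speed that suspends viable cells without wetting the film. The recommended value has only one laboratory behind it, and its upper limit is unknown.
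6. Grow the reference lot in flasks too, since a shortfall confined to blocks points to culture conditions.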